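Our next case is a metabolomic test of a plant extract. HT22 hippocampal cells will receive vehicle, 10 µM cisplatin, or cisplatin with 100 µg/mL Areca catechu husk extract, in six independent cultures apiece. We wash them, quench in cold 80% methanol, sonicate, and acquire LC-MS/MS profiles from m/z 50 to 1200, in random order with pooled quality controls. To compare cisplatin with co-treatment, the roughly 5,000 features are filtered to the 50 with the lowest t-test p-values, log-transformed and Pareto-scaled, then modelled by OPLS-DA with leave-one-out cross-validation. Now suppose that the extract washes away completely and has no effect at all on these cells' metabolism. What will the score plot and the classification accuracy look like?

If the extract washes away and changes nothing, the cisplatin and co-treated cultures enter the methanol with the same underlying composition. Losses during washing, extraction and ionisation affect both alike, and random run order keeps drift from systematically following treatment. The resulting table contains about 5,000 features that differ between groups only by chance.

The filter then keeps the most extreme 1% and leaves behind all the evidence that the groups are alike. The survivors will have p-values of roughly 0.01 or less, which with six cultures per group means differences of about 1.8 within-group standard deviations or more. Log transformation and Pareto scaling largely preserve those differences. OPLS-DA combines the 50 features along an axis chosen to separate the labels, so their accidental differences reinforce one another. Correlation among adducts and isotopes reduces the number of independent features, but is unlikely to reduce it enough to prevent separation.

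Cross-validation might be expected to expose this fitting of noise. Here, however, all twelve samples were used to choose the features before any was left out. Each held-out sample is therefore classified using features selected partly because that very sample agreed with its label. Refitting the model does not remove that leak, and tight pooled quality controls cannot reveal it.

The score plot will most likely show two cleanly separated clusters, with leave-one-out accuracy at or near 100% and a high Q², despite there being no extract effect. Accuracy on new cultures would average 50%. To obtain an honest estimate, feature selection, scaling and model tuning must be repeated inside each fold using only its eleven training samples. Accuracy should then scatter widely around chance, or somewhat below it. A label permutation test that reruns the entire pipeline, including the filter, should show that arbitrary groupings separate about as well as the real one.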